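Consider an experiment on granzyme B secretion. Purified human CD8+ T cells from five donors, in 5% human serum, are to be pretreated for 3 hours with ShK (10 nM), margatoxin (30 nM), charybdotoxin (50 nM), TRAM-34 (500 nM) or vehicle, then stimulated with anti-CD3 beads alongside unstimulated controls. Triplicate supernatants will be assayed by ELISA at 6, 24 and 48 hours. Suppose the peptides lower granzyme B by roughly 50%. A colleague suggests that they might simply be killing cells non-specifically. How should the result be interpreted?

During pretreatment, a T cell sits in serum-containing medium while the peptides bind the outer mouth of its potassium channels. All three block Kv1.3, and charybdotoxin also blocks KCa3.1, the target of the small molecule TRAM-34. A resting cell tolerates this well. Once a bead engages its receptor, however, it needs potassium efflux to sustain the voltage that drives calcium entry. Blockade weakens that signal, reducing calcium-dependent transcription and granule release. The peptides are stable, disulfide-bonded molecules and should keep acting during the culture.

For killing to explain the result, roughly half the secreting cells would have to be lost, and early enough to halve the accumulated protein. These peptides are pore blockers with no appreciable membrane-lytic activity at 10 to 50 nM. It would be surprising for three of them to cause similar nonspecific death at concentrations suited to their shared target. Dying cytotoxic cells can also spill stored granzyme B, which would tend to raise the early readings, including in any unstimulated wells given blocker. General toxicity is therefore an unlikely explanation.

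A subtler possibility is that blocked cells divide less, leaving fewer producers. Human T cells scarcely divide in the first 24 hours, so this cannot explain a reduction at 6 or 24 hours, and it should contribute only modestly by 48. Over those longer intervals, the cells are also making new granzyme B, so the ELISA reflects both production and release.

The result is best read as real inhibition of stimulated granzyme B output through potassium channel blockade, with Kv1.3 the common target. Little effect from TRAM-34 would further point to Kv1.3 over KCa3.1. A viable count at harvest would answer the colleague directly and is expected to show similar survival across groups. Separating reduced synthesis from impaired exocytosis would require intracellular granzyme B and CD107a measurements.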